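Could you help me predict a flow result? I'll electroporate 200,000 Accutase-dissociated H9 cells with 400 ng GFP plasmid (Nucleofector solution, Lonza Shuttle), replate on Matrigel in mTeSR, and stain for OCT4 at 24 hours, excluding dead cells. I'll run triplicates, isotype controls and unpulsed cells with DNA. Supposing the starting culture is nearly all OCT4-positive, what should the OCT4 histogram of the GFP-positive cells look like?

Routine electroporation relies on cells tolerating life as a single-cell suspension, as most transformed lines do. H9 cells do this poorly, because losing their cell contacts triggers ROCK-dependent contraction and apoptosis, and no ROCK inhibitor is mentioned here. Losses after dissociation and pulsing could therefore be heavy. That mainly reduces the number of events, however. To reshape the histogram, a rare OCT4-negative population would need a large advantage: starting at 2%, it would need roughly twelvefold better survival and transfection combined to reach 20%. Some enrichment is possible, but that much is unlikely in a good culture. Dense replating with 10 µM Y-27632 would improve recovery.

A second consideration is that these cells, unlike a stable line, can change identity under stress. For a separate negative peak to appear, though, the pulse would have to initiate differentiation, silence OCT4 and allow the existing protein to disappear, all within 24 hours. Even deliberate differentiation usually takes a few days to produce clearly negative cells, and mTeSR on Matrigel actively supports self-renewal. A slight dip in intensity is plausible, but wholesale loss is not.

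Finally, OCT4 staining requires access to the nucleus, while soluble GFP must remain inside and fluorescent. Alcohol fixation alone could spoil the GFP gate, but ordinary formaldehyde fixation followed by detergent permeabilisation generally preserves enough signal. A fixable viability dye, applied beforehand, keeps the dead-cell exclusion valid.

The GFP-positive cells should therefore give a single OCT4-positive peak, well above the isotype control and largely overlapping both the GFP-negative cells and the unpulsed sample. The positive fraction should be close to that of the starting culture, roughly 90% or more, with at most a small low-staining tail. This would show that undifferentiated cells were transfected and retained OCT4 at 24 hours, although it would not establish their long-term pluripotency.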